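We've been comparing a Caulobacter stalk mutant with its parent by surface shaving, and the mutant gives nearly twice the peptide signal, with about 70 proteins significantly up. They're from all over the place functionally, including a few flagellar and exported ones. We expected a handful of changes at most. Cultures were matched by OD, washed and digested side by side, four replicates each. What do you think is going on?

My best bet is that the mutant has a fragile envelope and leaks during washing or digestion. Check whether the 70 are mostly cytoplasmic or periplasmic, and compare no-trypsin supernatants from both strains, digested after filtering. More ribosomal protein and EF-Tu in the mutant's would indicate lysis. If so, spin gently, shave for 10 to 15 minutes, and check integrity with propidium iodide.

Next, equal OD may not mean equal material when cell shape changes. If most proteins shift about twofold and median normalisation removes the hits, match by total cell protein instead.

A changed swarmer fraction could explain the flagellar hits, so check by microscopy. If leakage persists, try surface biotinylation, with whole-cell proteomes to identify expression changes.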